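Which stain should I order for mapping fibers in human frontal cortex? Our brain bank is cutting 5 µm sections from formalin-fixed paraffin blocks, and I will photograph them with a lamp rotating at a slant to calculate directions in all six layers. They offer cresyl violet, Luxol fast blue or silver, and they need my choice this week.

**Best answer:** Order them unstained and still in paraffin, and scan them that way. Waxed sections scatter strongly and give orientations in both gray and white matter. Xylene spares the white matter signal but leaves cortex lost in noise, and any of those stains restores it only partially.

Set your exposure on the waxed slide, record the full rotation, and stain afterward to identify layers. This advantage has had little formal testing, so first confirm that cortical directions are coherent and match between consecutive sections.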